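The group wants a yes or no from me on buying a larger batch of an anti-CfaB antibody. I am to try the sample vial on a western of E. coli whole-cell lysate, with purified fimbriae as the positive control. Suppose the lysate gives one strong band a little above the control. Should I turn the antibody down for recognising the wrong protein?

That could cost us a good antibody, since CfaB runs higher in E. coli whole-cell lysate than when purified. I need a reference that is slowed in the same way. I will add 500 ng of purified CfaB to CfaB-negative lysate of matching buffer and cell density, and run it beside 500 ng alone, the plain negative lysate and my sample. I expect genuine CfaB to sit about level with the mixture. I will recommend buying if my band sits there and is absent from the plain negative lane.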